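A brain imager would naturally assume that a higher dopamine transporter score means more binding. But scaling scans to a template leaves small-headed people with an oversized striatum, the structure being measured. A fixed number of its brightest voxels then samples only the core, inflating the score.

Similarly, people whose eye tracker drops more samples can seem to make smaller eye movements, possibly because gaps cut long movements short. In both cases, an incidental trait passes for a biological difference.

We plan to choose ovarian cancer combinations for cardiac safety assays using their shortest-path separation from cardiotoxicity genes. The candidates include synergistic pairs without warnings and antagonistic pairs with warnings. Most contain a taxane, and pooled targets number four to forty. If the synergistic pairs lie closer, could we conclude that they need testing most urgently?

These candidates also vary in a trait that may move the score regardless of harm. Target number or centrality could act as head size and missing samples do, though this is untested. Synergistic, unflagged pairs tend to lie closer to disease genes as well as toxicity genes, so this result would not establish risk and could misdirect the assays. Unlike head size, it has no established correction.

1. Compare distances using disease genes, unrelated sets, and random targets matched for number and degree.
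2. Propagate from each pair's targets by random walk, with restart probability 0.5.
3. Test non-seed genes above the probability curve's elbow for disease and toxicity enrichment, which separates the two better.
4. Because cardiotoxicity and neurotoxicity can remain reversed, check those sets' overlap with disease genes, and excuse no pair from cardiac testing on either score.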